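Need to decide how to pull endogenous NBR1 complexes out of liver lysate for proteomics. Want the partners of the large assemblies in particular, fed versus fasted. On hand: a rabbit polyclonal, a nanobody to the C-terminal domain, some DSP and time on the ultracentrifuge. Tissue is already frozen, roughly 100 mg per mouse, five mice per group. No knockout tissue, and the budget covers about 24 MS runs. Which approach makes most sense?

I'd use the nanobody on lightly crosslinked lysate, after a simple spin to enrich large assemblies. Covalently coupled nanobody tolerates stringent washes and adds few peptides. The main risk is that the C-terminal UBA domain binds ubiquitin, so the epitope could be masked in assemblies. Pilot both binders on spare liver, blotting for NBR1 and p62, and switch to the bead-crosslinked polyclonal if it captures the heavy material better.

Pulverise the tissue frozen and Dounce about 50 mg into 1 mL of cold HEPES buffer with 150 mM NaCl, protease and phosphatase inhibitors and freshly dissolved DSP. Start at 1 mM for 30 minutes on ice, testing 0.5 to 2 mM in the pilot. Quench with 50 mM Tris, then add 0.5% NP-40 and 10 mM NEM to preserve ubiquitin chains. Avoid reducing agents, which cleave DSP.

Clear at only 500 to 1,000 g, because a standard hard spin could discard the assemblies you want. Pellet through a 20% sucrose cushion at 100,000 g for an hour, then resuspend in RIPA with brief sonication. Blot every fraction in the pilot to confirm where NBR1 goes. Capture for two hours on magnetic beads, wash in RIPA, then reduce, alkylate and digest on the beads.

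Keep the crosslinking and spin ahead of capture, since a UBA nanobody can break up oligomers of the related p62 despite binding far from its assembly domain. That may not apply to NBR1, but if your nanobody recovers much less p62 per NBR1 than the polyclonal, add excess free nanobody before a test spin and see whether it shifts NBR1 out of the pellet.

Spend ten runs on the individual NBR1 pulldowns and ten on matched pulldowns with an irrelevant nanobody. Matched controls matter because fasting changes the background, including glycogen particles that pellet with your assemblies. Use the remaining four for two pilot runs and one pooled polyclonal pulldown with its IgG control, which gives independent support without a knockout. Use label-free DIA, randomise processing order, and compare partners both before and after normalising to recovered NBR1, since fasting can change its abundance.

If the heavy fraction yields too little, pull down directly from the low-speed supernatant, accepting less size selectivity. A sucrose gradient is better for confirming by blot that your top hits cosediment with NBR1, as sequencing its fractions would exhaust your budget.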